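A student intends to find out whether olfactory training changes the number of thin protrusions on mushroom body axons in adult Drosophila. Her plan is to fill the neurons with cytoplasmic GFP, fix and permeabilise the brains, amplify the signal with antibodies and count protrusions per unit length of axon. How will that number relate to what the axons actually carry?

Start with the geometry. For a tube of radius r and length L, cytoplasmic signal scales with the volume, πr²L, and membrane signal with the surface, 2πrL. Their ratio is proportional to r, so the thinner the protrusion, the greater the advantage of labelling its membrane.

The protrusion must then stay visible until it is imaged. On the fly's s-LNv clock neurons, many membrane-labelled filopodia can drop out of view after fixation and detergent staining, while the arbor still looks sound. Mushroom body axons may behave similarly.

These two requirements give the procedure. Express a membrane reporter such as CD8::GFP, dissect a few brains unfixed, mount them in saline and image immediately. Then follow the same terminals through fixation alone and through detergent and staining, scoring blind. Keep unfixed controls in saline for equal periods, watching for increases that suggest a dissection artefact.

If processed counts hold steady, she should stain the membrane-labelled brains. If they fall, she should use the preparation preceding the drop, matching reporter and timing between trained and untrained flies.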